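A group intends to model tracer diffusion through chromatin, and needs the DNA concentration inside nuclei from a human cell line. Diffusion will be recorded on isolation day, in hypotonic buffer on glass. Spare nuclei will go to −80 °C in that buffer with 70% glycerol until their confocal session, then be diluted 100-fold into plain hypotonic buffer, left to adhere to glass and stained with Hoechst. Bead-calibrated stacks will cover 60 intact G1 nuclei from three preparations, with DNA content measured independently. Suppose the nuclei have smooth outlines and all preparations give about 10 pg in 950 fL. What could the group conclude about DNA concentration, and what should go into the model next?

Ten picograms in 950 fL is about 10.5 mg/mL, averaged over the whole nucleus. The mass is measured independently and should survive storage, so my attention goes to the volume, and to what each treatment does to it before the stack is taken.

Hypotonic buffer swells chromatin by reducing the screening between its charges. That would matter for a claim about living cells, but the tracers will be followed in the same buffer, so this swelling belongs in the model. Glass can flatten nuclei, but it too is common to both measurements. Hoechst binds DNA and could alter packing slightly, though I expect little effect at ordinary staining levels. The beads take care of the optical scale.

Glycerol is there to protect against freezing, but at 70% it also greatly lowers water activity and changes the interactions holding chromatin and the lamina together. Only the spare nuclei experience that, followed by cooling, warming and an abrupt dilution. The remaining 0.7% is too little to matter optically, but removing glycerol does not guarantee that a nucleus returns to its earlier size. It could stay compacted, or lose proteins and swell further. I cannot tell the direction from these facts, and a change of only 15% in each dimension would move the concentration by a third or more.

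Smooth outlines do not exclude this, because a uniformly swollen nucleus is also smooth. Nor does agreement among three preparations, since all three share the same treatment. The group can therefore conclude that stored, rediluted G1 nuclei contain about 10.5 mg/mL DNA, while the concentration during the diffusion recordings remains unmeasured.

Before fixing that parameter, I would take calibrated stacks of fresh G1 nuclei on isolation day, in the diffusion buffer on the same glass, staining just after the recordings. If their volume is close to 950 fL, 10.5 mg/mL goes into the model. If it differs, the model should use 10 pg divided by the fresh volume.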